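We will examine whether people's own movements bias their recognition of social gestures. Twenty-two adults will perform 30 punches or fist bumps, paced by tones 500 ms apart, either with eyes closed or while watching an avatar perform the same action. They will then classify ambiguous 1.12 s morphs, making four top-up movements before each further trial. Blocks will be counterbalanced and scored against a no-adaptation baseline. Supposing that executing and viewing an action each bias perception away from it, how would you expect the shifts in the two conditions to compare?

Both conditions should shift judgements away from the adapted action, so that ambiguous morphs look more like fist bumps after punching, and vice versa. The shift should probably be larger when participants also watch the avatar.

The movements and pacing are the same in both conditions, but the avatar adds repeated visual exposure that pushes in the same direction. Visual adaptation acts directly on the system that judges the morphs, whereas movement must transfer across modalities and is likely to contribute less. The effects need not add fully.

One might wonder whether closing the eyes itself allows motor activity to influence an otherwise idle visual system. Closure carries no information about punches or fist bumps, however, so any directional shift must still come from the action performed. To reverse the ranking, it would have to boost that transfer by more than the entire visual aftereffect, which is unlikely for closures lasting about 15 seconds initially and two seconds per top-up. Closing the eyes is a sensible way to stop participants seeing their own arms.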